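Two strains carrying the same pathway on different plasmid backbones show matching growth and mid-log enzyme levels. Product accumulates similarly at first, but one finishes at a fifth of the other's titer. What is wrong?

My best bet is that the poorer strain loses its plasmid, or drops in copy number, later in the run. Backbones differ in stability, and a mid-log sample comes too early to show nonproducers taking over. Antibiotic does not rule this out, especially ampicillin or carbenicillin, which resistant cells destroy.

The next possibility is that the plasmid stays but the pathway is broken by deletion or an insertion sequence, leaving resistant cells that make nothing. Third, the plasmid may be intact while late expression differs, since enzyme levels that match at mid-log can diverge by stationary phase. Some origins also climb in copy number as growth slows, which can stress cells or unbalance the pathway.

To separate these, run three fresh transformants of each strain and sample at mid-log, where the titers diverge, on entering stationary phase, and at the end. Plate without antibiotic, then patch about 100 colonies onto selective agar. Measure product and freeze pellets at each point, so that the follow-up tests need no new run. Repeat your enzyme measurement and divide each early stationary level by its mid-log value. A ratio well below one in only the poor strain shows fading expression, though not its cause.

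If the resistant fraction falls in the poor strain, it is plasmid loss. Use a more durable marker such as kanamycin, add a stability locus such as par or cer in E. coli, and shorten the seed train.

If resistance holds, retest several late colonies in fresh medium and send plasmid from them for whole-plasmid sequencing. Colonies that no longer produce point to mutation, as does wide scatter between replicate cultures. Remove repeated sequences, tighten expression before induction, or use a host with less recombination or fewer insertion elements.

If those colonies produce normally, check the pellets for copy number by qPCR and for soluble enzyme by blot. Rising copy number with aggregated enzyme calls for weaker induction, a lower temperature or a lower-copy origin, while falling copy number calls for a different origin. Should both match between strains, compare pH, residual sugar and byproducts for a late metabolic stall.

If you simply need a producer, carry on with the better backbone, and integrate the pathway if that also fades in longer runs.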